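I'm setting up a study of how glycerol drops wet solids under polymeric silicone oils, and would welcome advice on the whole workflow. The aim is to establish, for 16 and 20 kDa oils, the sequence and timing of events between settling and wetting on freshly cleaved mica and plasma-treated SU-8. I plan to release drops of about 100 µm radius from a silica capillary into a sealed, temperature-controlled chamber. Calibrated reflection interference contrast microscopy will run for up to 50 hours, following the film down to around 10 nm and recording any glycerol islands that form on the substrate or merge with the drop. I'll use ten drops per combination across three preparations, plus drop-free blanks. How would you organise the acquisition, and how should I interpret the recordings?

I'd first ask what the oil does besides slowing drainage. Its chains adsorb, and their radius of gyration is roughly 4 nm, so confinement could affect films near 10 nm. To create islands, though, it would need to drive their nucleation, whereas its likelier effect is to allow time for dissolved glycerol to condense. Either way, these oils are the system you want to describe, so their influence only limits extrapolation to other oils.

Next I think about water. Glycerol absorbs it, oil carries it, and mica and capillary silica adsorb it. With dried liquids and a sealed glass chamber, the supply should be small, and stable drop size would confirm that.

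The surfaces also have side effects. Plasma leaves SU-8 with oxidised fragments and a wettability that ages, while cleaved mica collects contaminants. These could shift nucleation times, so I'd fix the bake, treatment and delay before immersion. Deposits from surfaces, seals or oil would have to appear only beneath drops to fool your blanks, which seems unlikely.

I'd go ahead, defining time zero at settling and imaging every few seconds initially, then about every minute, with fast buffered capture around merging. Keep illumination low and filter out UV. Extract film profiles, first island appearance, growth, merging and contact-line motion. I'd read smoothly moving fringes as drainage, growing spots absent from blanks as drop-derived islands, and spreading from a merger as island-mediated wetting. Report films below your limit as unresolved, and drops still intact at 50 hours as not yet wetted.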